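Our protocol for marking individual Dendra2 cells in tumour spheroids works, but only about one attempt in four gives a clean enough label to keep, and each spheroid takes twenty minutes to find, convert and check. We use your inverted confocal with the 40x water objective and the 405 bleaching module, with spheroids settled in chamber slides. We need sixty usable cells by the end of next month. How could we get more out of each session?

I would work on the success rate first, then batch the conversions. At present, sixty cells will cost about 80 hours, whereas one success in two at ten minutes each would take 20. Assuming most rejects have red neighbours, the likely cause is 405 light converting cells above and below the target.

1. Choose shallow cells. Aim for the outer one or two layers on the coverslip side, where scattering is lowest and little tissue lies in the incoming beam. This samples the rim, so it only suits questions that don't need core cells.
2. Spend one session finding the lowest useful dose. Use a 2 to 3 µm region in the cell's centre, try your current dose, a half and a quarter, and compare the target with its brightest neighbour in a stack. Stop at clearly trackable red, since neighbours keep converting as the target saturates.
3. If you can borrow an objective of about NA 1.3, try primed conversion in that session too. It needs blue and red light together, so acts mainly at their shared focus, with no extra optics. Your 40x water lens will confine it less well. Within 50 µm of the glass, scan a 4 to 5 µm circle at top speed for up to a minute, with 473 nm at 2 to 4 µW and 635 nm at 1 to 2 mW simultaneously, measured at the sample (488 and 640 are worth trying). Scattering in spheroids may limit the gain, so check side views and cell health before switching.
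4. Check the aim. Test the bleaching module's alignment on a fixed sample, use #1.5 glass and set the correction collar if there is one.
5. Stop the spheroids moving. A thin layer of collagen, Matrigel or roughly 0.5% low-melting agarose will hold them against the glass, provided it suits your assay.
6. Work in batches. Map 15 to 20 spheroids at low magnification, save their positions, convert them in turn and run the checking stacks automatically. Keep 488 low, as it can also convert Dendra2, and watch for the immersion water drying.
7. Convert two or three well-separated cells per spheroid if their identities will stay clear, accounting for the shared spheroid in your statistics.

If you need deep cells, or yield is still poor after two sessions, mix about 1 to 5% Dendra2 cells with unlabelled parental cells when forming the spheroids. Most neighbours then have nothing to convert, which may be the biggest gain of all, so I'd seed a batch now. A suitable two-photon photoactivatable label can also confine marking in depth, but would take longer to set up than your deadline warrants.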